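It is easy to assume that editing Plasmodium knowlesi far from a Cas9 cut means screening hundreds of clones, as experience in other organisms suggests. Edited survivors are actually common, probably because cut parasites must use the supplied repair template or die.

The opposite mistake awaits anyone forecasting avian reovirus sequencing from a culture-adapted strain. Field isolates give far fewer viral reads, possibly because they reach lower titers. Each forecast leans toward the cases it came from.

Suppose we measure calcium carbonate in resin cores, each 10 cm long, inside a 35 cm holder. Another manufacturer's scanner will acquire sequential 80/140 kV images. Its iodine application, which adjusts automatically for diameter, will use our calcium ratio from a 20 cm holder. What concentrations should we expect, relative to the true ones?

Once again a rule crosses between classes, taking its assumptions along.

| Source | New case | Assumption carried over |
|---|---|---|
| Other organisms | Parasite | Repair outcomes |
| Adapted strain | Field isolate | Viral read share |
| Iodine | Calcium | Ratio change with size |

Calcium's dual-energy ratio typically changes less than iodine's, so suspect overcorrection, which could make the cores look mineral-poor. In LiverVNC, abdomen-sized sequential scans leave residual calcium and read roughly 20% low, whereas split-filter scans can saturate in either direction. Those outcomes may not transfer to this software.

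Before committing to a sign, measure the trend, because size can push the ratio up in sequential scans and down in split-filter scans. Fit low-energy against high-energy HU for several known concentrations in both holders. Disable the automatic adjustment if possible, enter the 35 cm slope, and recalibrate with resin-matched bases. Subtracted cores should match calcium-free resin at every concentration.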